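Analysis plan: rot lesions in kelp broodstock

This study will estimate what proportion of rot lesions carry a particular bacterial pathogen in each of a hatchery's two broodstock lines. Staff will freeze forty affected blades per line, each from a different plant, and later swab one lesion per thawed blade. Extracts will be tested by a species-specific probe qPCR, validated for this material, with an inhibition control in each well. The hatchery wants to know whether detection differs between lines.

Sampling rationale. Swabbing frozen kelp is a drawback in universal 16S profiling, where chloroplast templates compete with bacteria for reads and a surface wash can reduce their share. The present assay amplifies a single bacterial species, so chloroplast DNA produces no signal. Swabs also tie each result to one lesion, which is the unit of interest.

Collection and extraction. Blades will be bagged and thawed separately. Each lesion will be swabbed across its centre and margin for a fixed time. Tubes will be coded to conceal the broodstock line, and both lines will be represented in every extraction batch. Each batch will follow the validated extraction procedure and include an unused swab.

Run acceptance. Samples will be run in duplicate, with positive and no-template controls on every plate. A plate will be accepted if the positive control falls within its specified range and the no-template control shows no target. Target signal from an unused swab will invalidate its batch.

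Inhibition. Any extract whose internal control falls outside the assay's tolerance will be cleaned up or diluted, then retested. If inhibition persists without target signal, the sample will be recorded as indeterminate.

Classification. A lesion will count as positive when both wells meet the validated threshold, and as negative when neither does and the controls pass. Discordant pairs will be repeated once and recorded as indeterminate if they still disagree.

Statistics. For each line, the detection proportion will be positives divided by positives plus negatives, with a 95% Wilson interval. Lines will be compared by Fisher's exact test, and the difference will be reported with its confidence interval. Indeterminate samples will be listed separately, and the comparison will be repeated counting them first as positive and then as negative.

All eighty lesions will therefore be sampled by direct swabbing, as proposed.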